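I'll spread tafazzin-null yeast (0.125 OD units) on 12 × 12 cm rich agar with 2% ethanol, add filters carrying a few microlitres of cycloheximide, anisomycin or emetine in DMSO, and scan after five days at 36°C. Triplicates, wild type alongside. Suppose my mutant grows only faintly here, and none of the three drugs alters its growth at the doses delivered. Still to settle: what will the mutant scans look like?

Ethanol forces the cells to respire, and at 36°C the mutant's defective cardiolipin remodelling leaves only a faint lawn. Each filter creates a drug gradient across it, so rescue would appear as a denser ring and inhibition as a clear zone. Neither will form if the delivered doses have no effect. The DMSO is unlikely to leave its own mark, because a few microlitres quickly diffuse into tens of millilitres of agar.

All three mutant replicates should show a thin, even haze running right up to every filter, with no halos and no difference between drugs. The wild-type lawn should be much denser, at least away from the filters.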